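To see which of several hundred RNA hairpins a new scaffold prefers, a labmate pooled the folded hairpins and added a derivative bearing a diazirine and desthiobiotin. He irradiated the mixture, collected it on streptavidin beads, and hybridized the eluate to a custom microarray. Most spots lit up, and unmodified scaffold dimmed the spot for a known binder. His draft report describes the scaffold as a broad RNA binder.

That conclusion is premature. The tag or linker may have been photocrosslinked to hairpins the scaffold never recognizes, and an array would display this background just as sequencing would. Dimming one spot does not validate the others. He should irradiate with a small alkyne version, precipitate, and click desthiobiotin on afterwards, even though about half the sample may be lost. Each spot should then be compared with a matched diazirine-alkyne lacking the scaffold. Evidence beyond one bacterial riboswitch is lacking, so he should confirm that this control leaves the array nearly dark.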